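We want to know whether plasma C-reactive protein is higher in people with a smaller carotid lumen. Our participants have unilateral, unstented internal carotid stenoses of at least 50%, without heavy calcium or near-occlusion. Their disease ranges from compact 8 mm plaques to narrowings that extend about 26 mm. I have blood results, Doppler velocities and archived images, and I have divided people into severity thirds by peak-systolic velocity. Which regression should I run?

The spread from 8 to 26 mm is what catches my eye. Above roughly 7 mm, longer lesions tend to run faster at equal lumen area, so your top third probably mixes tight plaques with long ones. A link between inflammation and plaque extent could then pass for a link with tightness.

Rebuild the severity variable first. Measure each entire narrowing, L, in millimetres on its longest diastolic view. Estimate area in mm² as 0.31 × L/(PSV − 2.02) and as 0.12 × L/(EDV − 0.63), using peak-systolic and end-diastolic velocities in m/s. Recheck large disagreements. Set aside velocities near or below those subtracted constants and areas exceeding the normal distal lumen, and report who was lost.

Then regress log C-reactive protein on area, with length and your usual confounders as covariates. Interpret it cautiously, because these areas are noisy and are calculated partly from length. Not every laboratory finds the length effect, and duplex lengths are unvalidated, so check observer agreement and compare a subset with reference imaging.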